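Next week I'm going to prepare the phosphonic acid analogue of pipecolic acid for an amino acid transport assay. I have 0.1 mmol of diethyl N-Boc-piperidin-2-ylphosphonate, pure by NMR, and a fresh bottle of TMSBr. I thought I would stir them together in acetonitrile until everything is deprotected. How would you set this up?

With TMSBr alone, expect some of your piperidine to end up N-alkylated, probably by ethyl bromide from the esters. Prevent this by having 3-mercaptopropyl silica and triethylamine present from the start.

Dry the substrate with 3.5 equivalents of the silica under high vacuum for 30 minutes or more. Add dry acetonitrile and 6.0 equivalents of triethylamine, and stir for 5 minutes. At 0 °C, drip in 5.0 equivalents of TMSBr in acetonitrile. Then stir at room temperature for 12–48 hours, until all three protecting groups are off.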